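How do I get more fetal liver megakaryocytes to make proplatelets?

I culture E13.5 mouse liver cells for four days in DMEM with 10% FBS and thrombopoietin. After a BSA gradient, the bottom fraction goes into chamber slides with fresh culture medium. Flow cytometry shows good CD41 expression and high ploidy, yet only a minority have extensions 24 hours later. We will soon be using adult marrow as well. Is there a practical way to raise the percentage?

Leave the FBS out of the chamber slides. Your cells need repeated endomitotic cycles to mature, but they extend proplatelets almost exclusively during G1. Removing serum once they are mature seems to hold them in that phase, whereas giving them fresh culture medium lowers the yield.

1. Continue maturing them for three to four days with 10% FBS and 50 ng/mL thrombopoietin in DMEM. Include 100 U/mL hirudin when growing marrow. Do not starve them early, as that could curb polyploidization.
2. Collect the gradient fraction and wash it gently in medium lacking FBS.
3. Resuspend it straight away in warm, serum-free DMEM. This is the decisive step. It works for marrow cells even without hirudin, although they generally need that additive in serum. The value of thrombopoietin here is uncertain, so match it between conditions.
4. Acquire images each hour for 24 hours, and calculate 100 × proplatelet-bearing megakaryocytes / all megakaryocytes. Confirm that the processes are beaded and stain strongly for tubulin.
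5. Measure your own gain by running both media on at least three separate preparations. The supporting work is from one lab, and others have had mixed outcomes. Record viability and absolute numbers, because dying round cells can push the percentage up. Use spare serum-free wells to test hirudin and thrombopoietin.

To see whether the cells are responding, look for brighter cyclin D1 at three hours and more cells with clustered centrosomes, stained for pericentrin, at four. Ki67 may go up, so its persistence does not mean the switch failed.

Expect more tips, each of them smaller. Keep an FBS condition if you are examining shape, cell cycle regulation or a stimulant whose effect starvation might hide. If an experiment requires serum throughout, try 50 nM palbociclib against vehicle. It helps marrow cells, but is not known to add anything to starvation.

None of this establishes a benefit beyond 24 hours or shows that the released platelets are functional.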